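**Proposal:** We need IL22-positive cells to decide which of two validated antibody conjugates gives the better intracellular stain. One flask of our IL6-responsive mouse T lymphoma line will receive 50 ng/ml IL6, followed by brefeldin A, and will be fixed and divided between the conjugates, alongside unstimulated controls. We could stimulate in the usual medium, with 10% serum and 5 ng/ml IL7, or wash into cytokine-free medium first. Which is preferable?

**Review:** The first option lays a stimulus over a standing growth factor. Two such signals can produce more together than the sum of their separate effects, and an unstimulated control won't reveal it. IL7 can reinforce IL6 in this way, so some of your IL22 may well depend on both.

This would mislead you if you were measuring the strength of IL6 as an inducer. Your comparison, however, is between antibodies applied to portions of one fixed sample. Both meet the same IL22, whichever cytokines induced it, and no conclusion about IL6 is being drawn.

Washing would add handling without informing the choice. Stimulate in the usual medium, IL7 included, and pick the conjugate that better separates positive from negative cells.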